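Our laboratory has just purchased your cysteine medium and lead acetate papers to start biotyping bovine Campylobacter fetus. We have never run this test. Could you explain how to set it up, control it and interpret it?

The test detects hydrogen sulfide from cysteine. Follow the pack insert for handling.

1. Inoculate the medium heavily from a pure 48 hour culture.
2. Hang a strip just above the medium without touching it, and leave the cap loose.
3. Include known intermedius (positive), biovar venerealis (negative) and an uninoculated tube.
4. Incubate microaerobically in a sealed jar at 37°C, reading at 72 hours and five days. A 72 hour negative is only pending, because slow producers turn later.
5. Score any definite browning or blackening as positive. A negative needs a white strip on day five, good growth and correct controls.

Within subspecies venerealis, positive means biovar intermedius and negative means presumptive biovar venerealis. A few intermedius stay white, so confirm negatives by L-cysteine transporter PCR. Subspecies fetus is also usually positive, so establish the subspecies by PCR (venerealis has both nahE and ISCfe1). Tolerance of 1% glycine (fetus grows) is only supporting evidence. Wear gloves and discard strips as lead waste.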